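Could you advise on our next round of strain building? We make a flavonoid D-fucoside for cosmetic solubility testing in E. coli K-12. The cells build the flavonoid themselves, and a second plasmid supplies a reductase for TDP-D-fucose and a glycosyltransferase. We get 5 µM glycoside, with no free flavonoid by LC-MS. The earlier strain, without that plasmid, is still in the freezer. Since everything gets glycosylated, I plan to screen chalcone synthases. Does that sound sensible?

Thaw the earlier strain first. Installing sugar genes can depress production of the scaffold itself, so full conversion may only mean that little flavonoid is being made.

Grow both strains together in biological triplicate, with separate calibration and recovery checks for each compound. Add the producer's glycoside and free flavonoid, in µM, and divide by the flavonoid from the earlier strain. Call this R. If it is near one, screen your synthases.

If R is far below one, work on sugar metabolism, taking 1/R as a loose guide to the room available. Your donor comes from TDP-4-keto-6-deoxy-D-glucose, which the host also consumes. Delete rmlC and wecDE, plus vioAB if present, and retain rmlA and rmlB to make the precursor. Run extra tenfold and hundredfold sample dilutions so that a large rise stays measurable. Then try more sugar gene copies in that host, followed by the synthases, choosing on absolute glycoside titre.

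Such deletions can lift a fully glycosylated macrolide over tenfold. The mechanism is unknown and transfer to flavonoids is uncertain, so compare each mutant with its parent.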